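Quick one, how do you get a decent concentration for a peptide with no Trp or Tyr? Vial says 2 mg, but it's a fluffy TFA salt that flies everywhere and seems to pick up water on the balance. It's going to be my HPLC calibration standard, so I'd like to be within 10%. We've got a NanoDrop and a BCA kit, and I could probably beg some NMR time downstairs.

Beg the NMR time, since quantitative proton NMR should get you within about 5%. Skip weighing, spin the vial down, let it reach room temperature and dissolve the whole lot in a known volume. Counterions and water often leave only 60 to 80% of the powder as peptide.

Dilute a measured aliquot into D2O, aiming for roughly 0.5 to 1 mM, with an accurately known internal standard such as maleic acid. Use a relaxation delay of at least five times the longest T1 (60 seconds is a cautious choice), and integrate a resolved, nonexchanging signal with a known proton count. Related peptide impurities may overlap, so check HPLC purity too.

The NanoDrop makes a useful cross-check at 205 nm if your model supports it. Use a sequence-calculated extinction coefficient, water as solvent and a matched blank, but don't rely on it alone for 10%. Skip BCA, because short peptides respond very differently from BSA. If NMR falls through, send an aliquot for amino acid analysis.

Freeze the stock as single-use aliquots in low-binding tubes, and inject one straight away to tie peak area to the measured concentration.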